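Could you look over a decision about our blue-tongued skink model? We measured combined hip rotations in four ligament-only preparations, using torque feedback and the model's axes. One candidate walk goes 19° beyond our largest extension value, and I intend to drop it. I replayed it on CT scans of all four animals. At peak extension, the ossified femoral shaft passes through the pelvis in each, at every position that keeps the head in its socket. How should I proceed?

The standard move is to discard a gait that leaves the cadaver range, and its weakness is that living animals can leave that range too. When a boundary reflects cautious loading of a few variable specimens, an excess like yours cannot settle the matter.

Your candidate, however, sends the femoral shaft through the pelvis. More torque or slacker ligaments would not make room for it, and you have already tried the seated positions in every scan. The pose requires either interpenetration or dislocation, so drop the walk as you intended.

Save the offending frames and make a figure showing the intersection in each animal. Add bone contact constraints to the model, keep the femoral head seated, and generate a new candidate. Check its entire stride for collisions in the normal way. This decision calls for no extra cadavers or reruns with wider angular limits.

In the paper, give the physical reason: "We rejected this gait because peak extension required the femur to penetrate the pelvis whenever the hip remained articulated."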